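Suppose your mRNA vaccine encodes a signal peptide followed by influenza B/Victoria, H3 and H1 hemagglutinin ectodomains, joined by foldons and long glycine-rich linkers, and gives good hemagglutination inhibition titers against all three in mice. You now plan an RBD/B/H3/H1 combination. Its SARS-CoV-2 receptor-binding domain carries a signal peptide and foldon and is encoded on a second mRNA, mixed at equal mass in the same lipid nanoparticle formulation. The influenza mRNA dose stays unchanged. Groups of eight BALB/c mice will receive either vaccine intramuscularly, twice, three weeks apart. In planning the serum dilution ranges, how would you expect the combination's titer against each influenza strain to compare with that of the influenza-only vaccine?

Equal mass hides a large difference in copy number. Our influenza chain runs to roughly 1,700 residues and the RBD construct to about 300, so allowing for untranslated regions we are adding around five RBD messages per influenza message. Ribosome demand follows total coding length more closely, however, and that only doubles. At ordinary mouse doses we are unlikely to exhaust translation or secretion, and the accompanying extra lipid may add some adjuvant effect.

Immune competition also looks modest. RBD and hemagglutinin recruit different B cells, the mice have no memory favouring either, and we are adding one small antigen to three large ones. The boost should further narrow small differences in priming.

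The shared foldon deserves more thought. Both proteins will enter the same endoplasmic reticulum, where RBD foldons could outnumber those on the influenza chains about twofold or more. Random assembly would therefore produce many mixed trimers, potentially impairing hemagglutinin stability or secretion. But neighbouring chains on a polysome are identical, and once one foldon joins influenza chains together, their remaining foldons and hemagglutinin interfaces meet at high local concentration. Inhibition titers also mostly reflect antibodies against the head, which can fold without a perfect trimer. Some mixing could therefore occur with little loss of titer, although we cannot exclude a larger effect.

All three hemagglutinins remain on one chain at the same dose, so we have little basis for singling out a strain. With twofold dilutions and eight mice per group, shifts much below twofold will be hard to resolve anyway.

We should expect comparable titers against B/Victoria, H3 and H1, each within about twofold of the influenza-only group. We can be moderately confident, with mixed foldon assembly the main risk of a larger drop. Use the same twofold dilution series for both groups, from 1:10 to two steps above our highest previous titer.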